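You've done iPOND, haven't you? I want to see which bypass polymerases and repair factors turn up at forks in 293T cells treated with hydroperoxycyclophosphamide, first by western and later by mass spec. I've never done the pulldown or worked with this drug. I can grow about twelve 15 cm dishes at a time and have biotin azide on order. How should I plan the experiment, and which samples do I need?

I haven't done bench work myself, but I'd start with four samples of about 100 million cells each, roughly three dishes apiece.

1. The no-click control gets EdU and drug, but no biotin azide.
2. Untreated forks get 10 µM EdU for 10 minutes.
3. Treated forks get drug, with EdU at the end.
4. The chase gets the same treatment, then 10 µM thymidine for an hour in drug, distinguishing fork proteins from general chromatin.

First, test about 5, 20 and 50 µM for two hours in small wells, choosing a dose that induces PCNA monoubiquitination but preserves EdU incorporation. Lengthen the treated pulse to match incorporation. The drug needs no liver activation, but dissolve it just before use and keep controls separate, because it releases volatile toxic products.

Fix in 1% formaldehyde for 20 minutes, quench with glycine and permeabilize in 0.25% Triton. Click for one to two hours with 10 µM biotin azide, 2 mM copper sulfate and fresh 10 mM ascorbate. Sonicate in 1% SDS, dilute, save input and capture on streptavidin.

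Blot PCNA and H3 first. PCNA should fall with the chase while H3 stays. Then try ubiquitinated PCNA, RPA, FANCD2 and Pol eta. Bypass polymerases are scarce, so a blank blot may call for more cells or tagged protein. For mass spec, collect at least three independent replicates, freezing fixed pellets as you go.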